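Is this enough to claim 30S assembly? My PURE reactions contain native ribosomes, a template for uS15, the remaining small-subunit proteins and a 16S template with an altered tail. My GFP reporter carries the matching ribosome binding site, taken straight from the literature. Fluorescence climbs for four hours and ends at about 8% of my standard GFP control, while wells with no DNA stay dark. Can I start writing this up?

Not yet, because native ribosomes alone could give you that much. Depending on the lab, they translate published orthogonal Shine–Dalgarno (SD) reporters undetectably or at up to about 10% of normal. Nobody has established why, so check your own system. A well without DNA cannot answer this.

First omit only the 16S template, which should leave background signal. Then assay both GFP constructs with native subunits and, separately, engineered ones, keeping a blank with no 16S. The native candidate-to-standard ratio is your leak. The engineered-to-native ratio on the candidate is your discrimination. Keep the pair if the first is at background and the second is high.

Otherwise, consider giving GFP the pyrimidine-rich complement of the standard strong SD, and giving 16S the complement of its anti-SD. Verify antiparallel pairing, retain the distance to the start codon, and include purified bS1. This can bring leak down to background, near 2%, but retest, since some cytosine-rich sites translate well.

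Leave the uS15 gene's SD normal. It is fine if new subunits read it too, since you only need native ribosomes to ignore GFP.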